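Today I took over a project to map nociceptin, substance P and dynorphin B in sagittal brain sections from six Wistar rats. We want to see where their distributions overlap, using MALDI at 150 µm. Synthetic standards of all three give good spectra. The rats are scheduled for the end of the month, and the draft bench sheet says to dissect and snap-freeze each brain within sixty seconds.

Sixty seconds sounds safe, but peptidases survive freezing and probably resume cutting during mounting. I could lose most of my signal and miss nociceptin altogether, however well the standards ionize.

I am rewriting the sheet so that those sixty seconds end with the intact, fresh brain heating in a conductive stabilizer preheated to 95 °C. I will keep the timing identical, evacuate the holder and run the entire structure-preserving program. Freezing and −80 °C storage follow. A little drying and compression should not spoil 150 µm images.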